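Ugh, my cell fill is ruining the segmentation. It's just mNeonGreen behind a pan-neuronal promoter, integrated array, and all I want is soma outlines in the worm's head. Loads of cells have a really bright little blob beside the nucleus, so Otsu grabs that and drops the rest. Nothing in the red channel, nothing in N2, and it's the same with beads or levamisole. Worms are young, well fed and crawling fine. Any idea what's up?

That blob is most likely aggregated mNeonGreen. Although monomeric in vitro, it can form foci by itself in worm neuronal cell bodies, especially from a multicopy array like yours. Tag collected in lysosomes is also possible. Clean N2 and an empty red channel argue against autofluorescence, and your mounting comparison clears the anaesthetic. To check, take an unsaturated stack and compare dim and bright cells. Blobs that track brightness point to overload, although a different fluorophore is the real test.

You can probably rescue the images you have. Otsu is splitting blob from everything else, when you want cell from background. Try three-class Otsu and merge the upper two classes. If that is unreliable, cap the intensities at roughly the level of bright normal cytoplasm, blur with a sigma of about one pixel, and use a Li or local threshold. A greyscale opening slightly wider than the blob also removes it, provided the blob is much smaller than the soma. Fill holes, then split touching cells with a watershed, working in 3D because head neurons merge in projections.

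If the ganglia are too crowded for that, run Cellpose on the capped images with a diameter of about 3 to 4 µm, converted to pixels, and retrain on a few corrected slices. Either way, check against 20 or so hand-drawn somata, including some with blobs. For new stacks, expose for the cytoplasm and let the blobs saturate, as long as they don't flare over the cell edge.

For a long project, I would change the fluorophore, since even single-copy mNeonGreen can leave faint foci. Monomeric EYFP stays diffuse even when overexpressed, but confirm that it carries A206K, as ordinary EYFP forms some foci. An existing pan-neuronal GFP strain from the CGC is quicker to try, or you could make a single-copy monomeric GFP line, checking either for blobs. Membrane-targeted GFP with a red nuclear marker to seed the watershed can separate neighbours better, though it also lights up the nerve ring. Avoid a cytoplasmic mCherry fill, which is prone to the same blobs.

If outlines are all you need and the capped images segment well, keep the strain and carry on.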